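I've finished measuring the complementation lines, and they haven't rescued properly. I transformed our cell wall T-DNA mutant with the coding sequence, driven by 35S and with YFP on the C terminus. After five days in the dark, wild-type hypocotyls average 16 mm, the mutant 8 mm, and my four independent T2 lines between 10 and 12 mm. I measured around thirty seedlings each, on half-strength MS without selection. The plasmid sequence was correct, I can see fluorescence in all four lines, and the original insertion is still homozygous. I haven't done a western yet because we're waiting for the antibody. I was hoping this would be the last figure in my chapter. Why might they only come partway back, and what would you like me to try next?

My best bet is that segregation is pulling your averages down. Without selection, about a quarter of the T2 seedlings from a single-locus line have no transgene, and half have only one copy. That may not be the whole explanation, though. If every carrier were fully rescued, you'd expect a mean of about 14 mm, whereas rescue only in homozygotes would give about 10 mm. Your numbers would fit a construct that works but is limited by dose.

Start by plotting the individual lengths you already have, looking for a group near 8 mm and a tail reaching 16 mm. Then sow about 60 to 80 seeds per line with both controls, photograph them at five days, and score each seedling for YFP afterwards. Keep selection off these plates, because it affects elongation. The nonfluorescent siblings make an excellent internal control. Meanwhile, grow on about a dozen fluorescent plants per line to find homozygous T3 families for the final figure.

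If even bright seedlings stall around 12 mm, I'd suspect the tag next. Fluorescence shows that YFP is made, but the fusion may work poorly, particularly if the protein has a GPI anchor or a sorting signal at its C terminus. The other candidate is 35S, which can be weak or patchy in etiolated hypocotyls, so check for signal in the elongating cells at two to three days. Length increasing with brightness suggests too little expression, while the brightest being shorter suggests too much. The western will reveal cleavage, but you needn't wait for it.

As insurance, I'd start cloning an untagged genomic version with about 2 kb of native promoter now. If that also rescues only partway, consider a second mutation or an interfering truncated product, and compare with an independent allele.

You may well still have your figure. Four independent lines all improve on the mutant, and if carriers clearly outgrow their nonfluorescent siblings, you can reasonably report partial complementation.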